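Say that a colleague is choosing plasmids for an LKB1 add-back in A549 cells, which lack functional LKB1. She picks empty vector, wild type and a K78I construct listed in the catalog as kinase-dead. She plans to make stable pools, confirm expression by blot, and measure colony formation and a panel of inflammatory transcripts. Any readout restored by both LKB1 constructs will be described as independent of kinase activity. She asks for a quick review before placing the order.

The most important step is to add D194A to the order as the inactive control. Whatever the catalog says, K78I reportedly keeps about 10% of wild-type activity, and she should treat it as partly active. This bears directly on her transcript panel. K78I's effect on transcription depends on its residual activity, leaving cells closer to wild type, whereas D194A leaves them closer to the knockout. Her present plan could therefore label a catalytic function as scaffolding. A failure of K78I to suppress colonies would offer no reassurance, since it can look null for growth and still work in another assay.

She should put all four constructs in the same lentiviral backbone. An EF1a promoter and a multiplicity of infection below 1 make a workable setup. The three LKB1 proteins must be compared at matched levels.

Next, she should extend her blot to phospho-SIK as well as LKB1. Beside the four pools, she should load wild-type lysate diluted into empty-vector lysate, which shows how little activity the blot can detect. Phospho-SIK above empty vector in the K78I pool confirms residual activity. A blank lane may only mean that the activity is too weak to see, so D194A is needed either way. If D194A expresses poorly or raises phospho-SIK, she should resolve that before measuring phenotypes. If she cannot run the blot, she should continue to assume that K78I is partly active.

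She should then score colonies and transcripts separately, using only readouts that wild type rescues. Rescue by both mutants supports kinase independence. Rescue by K78I without D194A suggests that a little activity is sufficient. Rescue by neither suggests a need for more activity. Before she blames a failure on lost catalysis, she should confirm normal localization and binding to partners such as STRAD and MO25.

She should order four plasmids and reserve the term kinase-independent for readouts that D194A also restores.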